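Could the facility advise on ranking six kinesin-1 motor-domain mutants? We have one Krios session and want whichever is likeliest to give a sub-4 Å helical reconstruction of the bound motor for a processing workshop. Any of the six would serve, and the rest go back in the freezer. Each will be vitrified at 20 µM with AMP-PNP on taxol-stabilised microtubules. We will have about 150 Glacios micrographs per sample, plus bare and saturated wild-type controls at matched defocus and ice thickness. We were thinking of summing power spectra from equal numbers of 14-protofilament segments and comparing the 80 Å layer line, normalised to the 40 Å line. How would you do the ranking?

Kinesin binds once per tubulin dimer, so it adds strong contrast at 80 Å, where bare microtubules give little because alpha and beta tubulin look so alike. Suppose one mutant gives a ratio near that of saturated wild type. Could anything but good decoration produce that? Defocus and ice thickness can shift the relative strength of the lines, but both are matched. Differences in lattice type or the amount of polymer are removed by using equal numbers of 14-protofilament segments. Unbound motor adds diffuse background without an axial repeat, and the bare control shows what tubulin alone contributes.

The denominator is not quite constant, since bound motor also contributes at 40 Å. That would complicate converting the ratio into percentage occupancy, but you only need to place samples between the bare and saturated controls. Patches of full decoration might also score like more even, partial decoration, although a sample approaching the saturated control has little room for either. There remains a risk that a motor well ordered at 80 Å is less so at 4 Å. A screen of this size is unlikely to settle that, and abundant, regularly bound motor in the AMP-PNP state is a sensible predictor.

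Now suppose a mutant scores near the bare control. It might bind weakly, be partly inactive, sit in variable orientations or simply have made a poor grid. Those explanations would matter if you were characterising the mutation, but each makes that preparation a worse bet for the Krios. Wrongly passing over a good mutant costs you nothing as long as another works. If all six scored low, the wild-type control would already show whether the mutants or the shared procedure were at fault.

I would rank them just as you propose, by the 80 Å to 40 Å ratio in the summed spectra, and collect on the highest scorer. If the top two are too close to separate, either will do for the workshop.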